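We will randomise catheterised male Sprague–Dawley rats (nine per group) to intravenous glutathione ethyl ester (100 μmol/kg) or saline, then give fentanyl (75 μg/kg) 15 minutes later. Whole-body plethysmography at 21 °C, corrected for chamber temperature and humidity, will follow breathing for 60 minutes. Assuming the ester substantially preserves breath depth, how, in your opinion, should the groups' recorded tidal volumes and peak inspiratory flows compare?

The ester group should show clearly higher recorded tidal volumes than the saline group after fentanyl, and very probably higher peak inspiratory flows. The separation should be greatest early, when controls are most depressed, and narrow as they recover. Flow also depends on inspiratory time, so it may be less completely preserved than volume.

Body temperature deserves a thought, because the signal arises largely from warming and humidifying inspired air, and the chamber correction does not account for changes in the rat. At 21 °C, each degree of unmeasured change in body temperature shifts the calculated volume by roughly 5–6%. Both groups receive the same fentanyl dose, so its thermal effect is largely shared, and a plausible difference between them of up to a degree would bias the comparison by only several percent. Substantial protection should produce a difference of tens of percent, appearing within minutes, before core temperature has moved much.

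Temperature is therefore unlikely to create or conceal the effect, and the randomised comparison should show the preserved breath depth.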